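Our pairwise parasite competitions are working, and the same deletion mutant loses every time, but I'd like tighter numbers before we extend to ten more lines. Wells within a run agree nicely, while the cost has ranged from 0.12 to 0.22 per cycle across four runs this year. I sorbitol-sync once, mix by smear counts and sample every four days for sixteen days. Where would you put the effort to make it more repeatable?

I'd put the effort into matching the ages of the two lines at mixing. Wells that agree within a run point to something shared at setup, and one sorbitol treatment leaves rings spanning roughly 18 hours. If one line is ahead, it replicates its DNA and reinvades earlier, which distorts the ratio as your sampling drifts through the cycle.

Sync twice, about 44 to 48 hours apart, or for a tighter window, let Percoll-purified schizonts invade for three to four hours and then use sorbitol. Count by flow cytometry if you can, mix as rings and take a day 0 DNA sample. Sample every cycle at ring stage, and keep parasitemia below about 2 to 3%, since crowding can change the cost itself.

Before any bench work, replot your four runs as the natural log of mutant over parent against cycle number, fitting the slope with a free intercept. An imperfect starting ratio then shifts only the intercept. Leave out points where the mutant nears your detection limit. If the runs converge when you omit the first interval, setup is the likely culprit. Straight lines with different slopes point instead to blood or medium, so reserve one serum pool or AlbuMAX lot, use red cells of similar storage age, and start each run a fixed time after thawing.

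For the ten lines, favour three or four independent runs with duplicate wells, using a different donor for each run. Include your current mutant every time to reveal run effects, plus a neutral edited control if you have one. Your range suggests a standard deviation of about 0.05 between runs, so four runs give a standard error near 0.025. That will separate large costs from small ones, but lines differing by only a few hundredths are better competed directly against each other.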